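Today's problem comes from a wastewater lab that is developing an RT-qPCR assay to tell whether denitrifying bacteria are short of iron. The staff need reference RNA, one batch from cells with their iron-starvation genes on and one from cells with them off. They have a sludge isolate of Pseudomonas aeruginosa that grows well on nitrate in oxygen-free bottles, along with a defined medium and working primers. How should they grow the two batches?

A cell can lack iron and still show very little sign of it in its starvation transcripts. Leave iron out of an aerated culture and those genes switch on. Do the same to P. aeruginosa respiring nitrate, and it nearly stops dividing while pvdS and the PrrF small RNAs hardly move. Even a thin, iron-poor culture could therefore give you a useless positive reference.

Instead, supply iron and add calprotectin, a protein that binds Fe(II). Growth continues, and both markers rise by tens of times or more. The likely reason, still unproven, is that nitrate respiration takes so much iron that deprived cells cannot respond, whereas calprotectin leaves a little within reach. Stripping the medium harder is unlikely to help.

Here is the recipe. Both batches get 10 mM nitrate, 5 µM Fe(II), 6 µM zinc, 0.3 µM manganese, and 0.1 µM each of copper and nickel, plus 1 mM calcium for tight metal binding. Exchange the protein into 20 mM Tris, 100 mM NaCl, pH 8.0, and divide its A280 in a 1 cm cuvette by 18,450 to get heterodimer molarity. Give one batch 10 µM and the other equal buffer. Inoculate at OD600 0.05 from a metal-replete preculture, using acid-washed glass vials that are stoppered and purged of oxygen. Harvest after about 8 hours at 37°C.

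Labs have had mixed results, and the evidence rests mainly on one strain, so try your isolate at 0, 10, and 20 µM. Take the lowest dose that induces PrrF while viable counts climb. Check that feoB and phuR rise too, and confirm anaerobiosis by higher nirS or hemN than in aerated cells. Don't judge by cellular iron, pyoverdine, pvdA, or antR, which can all mislead here. Finally, calprotectin also binds zinc, manganese, and nickel, so follow znuA and mntH2 before attributing a change to iron.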